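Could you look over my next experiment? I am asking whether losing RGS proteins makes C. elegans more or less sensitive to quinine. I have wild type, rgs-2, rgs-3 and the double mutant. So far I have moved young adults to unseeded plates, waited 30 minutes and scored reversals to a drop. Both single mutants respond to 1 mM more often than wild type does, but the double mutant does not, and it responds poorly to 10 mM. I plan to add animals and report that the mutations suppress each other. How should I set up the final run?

Spend the extra animals on more waiting times. RGS mutants can look defective soon after leaving food and hypersensitive later, and the switch depends on genotype. Expect it by about 30 minutes in these single mutants, but at 45 to 60 minutes in the double. Your assay falls between the two, so even perfectly matched timing can give the wrong direction.

The proposed reason is that excess signaling reduces synaptic output from the ASH sensory neurons. Food deprivation dampens signaling until the remaining excess enhances avoidance, which should take longer with two inhibitors missing.

1. Test all four genotypes at 10, 30, 45 and 60 minutes off food. Use separate animals at each point, and stagger transfers to keep testing windows short.
2. At each time, test buffer, 1 mM quinine to reveal hypersensitivity, and 10 mM to reveal response failure. Place the drop ahead of a forward-moving worm and score reversal within four seconds of contact.
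3. Score at least 40 animals per condition across three days. This estimates differences only to about 20 percentage points, so use more for subtle effects.
4. For each dose and time, subtract the wild-type fraction responding from the mutant fraction. You need wild type at every point because its avoidance also declines off food.
5. Plot the differences against time and test for a genotype-by-time interaction. Continue past 60 minutes if a curve is still rising.
6. Choose routine testing times from the curves and confirm them with fresh animals.

Compare whole curves before claiming suppression. If the double mutant recovers at 10 mM and becomes hypersensitive at 1 mM, that fits excess signaling, which calcium imaging can test. Report each phenotype with its dose and time off food. The timings rest on limited evidence and the explanation for the delay is untested, so let your own curves decide.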